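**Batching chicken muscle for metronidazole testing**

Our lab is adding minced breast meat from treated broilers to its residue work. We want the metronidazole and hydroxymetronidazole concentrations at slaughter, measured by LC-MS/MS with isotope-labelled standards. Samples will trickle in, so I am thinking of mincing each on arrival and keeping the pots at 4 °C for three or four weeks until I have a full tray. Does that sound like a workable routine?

**Best answer**

I wouldn't adopt it untested. In previously frozen egg homogenate from dosed hens, these compounds disappear in the fridge: typically more than half the parent and about three quarters of the metabolite within a month. At −20 °C they last the month intact. Muscle may behave differently at either temperature, so it needs its own check, and labelled standards added at extraction won't provide one.

Mince several samples from treated birds separately, just as you normally would. Choose ones with low but clearly quantifiable residues, and don't spike them. Measure both compounds in triplicate, store portions at 4 °C and −20 °C for your longest wait, and measure again with fresh standards.

You can accept the routine if all results match their starting values within assay variation. If even one refrigerated batch declines, freeze on arrival. If the frozen portions decline as well, check your assay and cut the storage time.

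Until you have that answer, extract on arrival where you can, and otherwise freeze immediately and run small, frequent batches.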